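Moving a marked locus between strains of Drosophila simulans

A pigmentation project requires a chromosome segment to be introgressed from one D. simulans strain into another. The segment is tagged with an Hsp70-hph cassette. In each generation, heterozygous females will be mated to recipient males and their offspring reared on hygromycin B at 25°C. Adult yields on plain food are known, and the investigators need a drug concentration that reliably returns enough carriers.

The detail that matters is the pairing of hph with a heat-inducible promoter. Background Hsp70 activity can support G418, puromycin or blasticidin selection in flies and still be inadequate for hygromycin. A titration performed only at 25°C may therefore find no useful concentration, because high doses kill carriers and low doses spare non-carriers.

Induction and dose should be calibrated together. Rear the backcross and the recipient strain on several concentrations and on vehicle, allowing four vials per condition. Leave one set at 25°C. Give a duplicate set 30 minutes in a 37°C bath, three-quarters submerged, 24 hours after setup and again on days 3, 5 and 7. Remove the parents and count offspring through day 21.

Relative survival is the adult count on drug divided by that on vehicle under the same temperature regime. Adopt the lowest dose that eliminates the recipient strain and gives about 50% in the backcross, with carriers verified by PCR.

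The hygromycin evidence is limited to one cassette at one site, and the schedule may not suit another species. Comparing heated and unheated vehicle vials shows whether the heat itself is tolerated.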